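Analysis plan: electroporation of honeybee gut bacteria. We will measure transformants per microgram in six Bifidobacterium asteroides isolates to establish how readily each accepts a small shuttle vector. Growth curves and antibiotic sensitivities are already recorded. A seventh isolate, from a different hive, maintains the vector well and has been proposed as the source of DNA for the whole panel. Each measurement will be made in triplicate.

The panel will instead receive vector purified from dam⁻ dcm⁻ E. coli. Restriction systems vary among isolates, so the seventh isolate's methylation cannot be presumed partly protective. It could depress counts below those from unmethylated DNA, making a workable recipient look intractable. None of the six has a derived or verified matching donor. Because this penalty is poorly characterized, any proposed donor will be compared with unmethylated vector at equal doses on one cell batch, alongside no-DNA controls. We will calculate colonies ÷ (micrograms × fraction plated) and adopt it only for recipients in which it wins.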